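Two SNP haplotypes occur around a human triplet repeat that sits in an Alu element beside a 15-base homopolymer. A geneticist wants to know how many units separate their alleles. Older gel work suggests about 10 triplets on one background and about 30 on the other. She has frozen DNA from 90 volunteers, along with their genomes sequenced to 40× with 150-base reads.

The right measurement follows from how reads land on a chromosome.

At total depth C, each allele receives depth C/2. Reads of length R therefore start at a rate of C/(2R) per base. To count units directly, a read must cover the tract of length L, including the homopolymer, plus F anchoring bases on each side. About R − L − 2F starting positions allow this. Multiplying gives:

Expected spanning reads per allele ≈ (C/2) × (R − L − 2F)/R.

Take F as 20. For 10 triplets, L is 45 and about nine reads should span. For 30 triplets, L is 105 and the expectation falls below one. Alu flanks resemble many other places in the genome, reducing usable support further.

An allele can thus fit within a read and never be spanned. This is one likely reason that standard callers can disagree with long-read amplicons in most carriers of longer normal alleles, although how widely that holds across loci is unknown. Because a heterozygote with an unseen allele looks homozygous, retesting only doubtful calls is insufficient. Everyone needs a measurement with long reads, unique anchors and high depth:

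1. Assign SNP haplotypes from the genomes and select the volunteers to compare.
2. Amplify each one's DNA by long-range PCR from unique flanks, recording gel sizes.
3. Sequence purified amplicons to about 3,000 spanning nanopore reads each, a workable depth with no established minimum.
4. Apply one basecalling model, then genotype with TRGT using constant boundaries.
5. Review reads against gels and haplotypes, allowing for stutter and preferential amplification. Two short alleles in a long-haplotype carrier suggest dropout or, rarely, recombination.

Finally, more reads reduce random error but leave systematic error intact. A basecaller can be off by whole units at any depth, so she must size a subset independently, for example by capillary electrophoresis, before treating the counts as exact.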